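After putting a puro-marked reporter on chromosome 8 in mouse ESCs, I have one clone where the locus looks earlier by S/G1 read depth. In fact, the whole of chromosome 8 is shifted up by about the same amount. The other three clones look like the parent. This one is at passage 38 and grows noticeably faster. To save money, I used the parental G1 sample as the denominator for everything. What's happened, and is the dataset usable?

That clone has almost certainly gained a chromosome 8. Trisomy 8 is one of the commonest abnormalities in cultured mouse ESCs and gives a growth advantage. Dividing three copies in S by two in the parental G1 raises the whole chromosome by up to about 0.58 log2, which looks like earlier replication. A smaller shift would suggest a mixed population, whereas a reporter effect should be local.

To confirm it, sequence the clone's own G1 fraction, ideally from the same passage, and compare chromosome 8 coverage with the other autosomes. A million or so reads will reveal this and any other gains, such as chromosome 11. For a quicker answer, run copy-number qPCR or ddPCR at two or three well-separated chromosome 8 loci against references on other autosomes. Chromosome counts alone can mislead, because a Robertsonian fusion can hide the extra copy.

The dataset is usable. Your other three clones support the conclusion that the reporter causes no detectable timing change, and their agreement with the parent suggests the shared denominator was adequate for them. If the insertion is heterozygous, remember that the untargeted allele dilutes any effect by about half.

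For the odd clone, subtract the chromosome-wide offset and see whether the locus still stands out from its neighbours relative to the parent. If it doesn't, there is no local effect to chase. A matched G1 sequenced to full depth would correct the profile properly, but I would simply exclude the clone and report why. If you need a fourth, test an early vial or pick another, since the gain may date from the original cloning.

In future, screen clones by shallow sequencing before banking them and keep passages low. You can then reasonably share a G1 denominator among those with matching copy-number profiles. Collect and freeze a G1 pellet at every sort anyway, so you only pay for the library if you need it.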